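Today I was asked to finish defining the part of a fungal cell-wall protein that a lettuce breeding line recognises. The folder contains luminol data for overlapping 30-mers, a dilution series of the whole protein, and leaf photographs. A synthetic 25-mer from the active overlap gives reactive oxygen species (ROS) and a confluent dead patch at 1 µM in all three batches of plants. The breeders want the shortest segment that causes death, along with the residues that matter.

My first decision is whether to order peptides or start cloning. Peptides mislead when a segment triggers ROS in free form but needs a carrier, such as His-tagged maltose-binding protein, to cause visible death. Green patches then get mistaken for inactive sequence. But this 25-mer is already a free peptide, and it kills in every batch. The format works here, so I will order peptides.

1. I will design stepwise truncations from each end, moving to single residues near the boundaries, and get purity and mass confirmed for each.

2. I will titrate the 25-mer from roughly 1 nM to 1.5 µM and compare it with the whole-protein series. If 1 µM sits well above its half-maximal concentration for death, I will use that for every truncation.

3. Each leaf gets solvent, the 25-mer and the whole protein beside the test spots. I will score on days two to five in three independent experiments.

4. A truncation counts as nonlethal under these conditions when it repeatedly resembles solvent while the 25-mer kills on the same leaf. Once I have both boundaries, I will test a peptide trimmed at both ends, since separately tolerated cuts may not combine.

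5. I will run the same series for ROS at 1 µM, repeat negatives at 10 µM and compare half-maximal concentrations. The two readouts need not have identical boundaries.

6. Next comes an alanine scan of the shortest killing peptide, scored for both responses. Shared essential residues would support one epitope. I will then put inactivating substitutions into the whole protein and check that both responses disappear.

The breeders will get each minimum with its readout and concentration, stated as a result for free synthetic peptide. That is also a convenient form for them to order when they screen their plants.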